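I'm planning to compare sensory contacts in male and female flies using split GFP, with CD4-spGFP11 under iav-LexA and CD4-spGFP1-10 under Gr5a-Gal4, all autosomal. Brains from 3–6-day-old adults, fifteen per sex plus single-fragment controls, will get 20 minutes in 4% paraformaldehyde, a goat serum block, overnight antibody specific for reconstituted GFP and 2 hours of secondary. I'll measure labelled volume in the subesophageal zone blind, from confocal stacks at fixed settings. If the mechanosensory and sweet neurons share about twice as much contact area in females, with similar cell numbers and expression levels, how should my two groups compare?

The CD4-tethered fragments assemble where the two membranes lie closely apposed, so the signal reports contact, whether or not it is synaptic. That matches the quantity being compared. Autosomal transgenes avoid dosage differences between the sexes, and similar cell numbers and expression levels remove the other obvious sources of bias.

One concern is that both drivers could be active in the same neurons, allowing GFP to assemble without contact between cells. Single-fragment controls would not reveal this. To obscure a twofold difference, such cells would have to contribute a volume comparable to the true contacts. However, iav marks mechanosensory neurons and Gr5a marks sweet gustatory neurons, which are distinct populations, so substantial overlap is unlikely. It would also tend to appear as labelling along whole axons and arbors, which would be recognisable in the stacks.

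A second concern is that contacts are thinner than the confocal resolution, so labelled volume is a blurred measure of area. For separate patches, or sheets wider than the blur, volume still grows roughly in proportion to area. Strong compression would require most of the extra female contact to be packed within a few hundred nanometres of existing contacts. Some merging is plausible, but it is unlikely to erase a doubling.

Females should therefore show clearly more labelled volume in the subesophageal zone, roughly twice the male value and perhaps somewhat less where neighbouring patches merge. Single-fragment controls should be close to blank, and the comparison is sound as planned.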